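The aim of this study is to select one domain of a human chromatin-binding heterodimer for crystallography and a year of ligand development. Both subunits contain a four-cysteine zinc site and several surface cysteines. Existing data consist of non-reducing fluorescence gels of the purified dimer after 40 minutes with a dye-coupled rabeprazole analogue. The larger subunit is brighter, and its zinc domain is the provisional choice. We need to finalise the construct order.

Construct selection will await relabelling in the presence of N-ethylmaleimide (NEM). The existing gels show only where the label ended up, because free thiols can release or relocate its disulfide linkage. Neither reanalysis nor a late quench can recover its origin. NEM blocks those thiols while largely sparing zinc ligands, which remain reactive towards the probe.

Dimer in reductant-free, chelator-free buffer will receive 0, 1, 10 or 50 mM fresh NEM for 10 minutes at room temperature. With NEM still present, we will add probe to 1 µM for 2.5 minutes, followed directly by non-reducing sample buffer. This titration is necessary because support for the approach is narrow.

We will nominate the subunit labelled at the lowest NEM dose giving a sharp, selective band. Its signal must disappear on reduction and be absent with the non-activatable thioether probe. To exclude selection caused by site damage, each subunit's NEM mass gain divided by 125 Da must approximate its non-coordinating cysteine count. Several ligands will be mutated individually, since one may be dispensable. Brightness will not be interpreted as occupancy.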